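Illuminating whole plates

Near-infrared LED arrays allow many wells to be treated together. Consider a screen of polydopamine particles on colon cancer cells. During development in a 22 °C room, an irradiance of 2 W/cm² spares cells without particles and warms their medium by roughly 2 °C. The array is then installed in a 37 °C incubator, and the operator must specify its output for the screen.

The former output should be presumed harmful. Cells starting at body temperature may withstand just a fifth to a third of their previous irradiance. A thermal dose computed from the medium can miss this, possibly because the cell layer runs hotter. The operator therefore tests particle-free wells inside the incubator, from 0.2 to 1 W/cm² in steps of 0.2. The chosen output lies below the first decline and repeatedly preserves 90% of the next-day viability of dark controls. Because the reduction is poorly documented across instruments, each array and cell line needs testing.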